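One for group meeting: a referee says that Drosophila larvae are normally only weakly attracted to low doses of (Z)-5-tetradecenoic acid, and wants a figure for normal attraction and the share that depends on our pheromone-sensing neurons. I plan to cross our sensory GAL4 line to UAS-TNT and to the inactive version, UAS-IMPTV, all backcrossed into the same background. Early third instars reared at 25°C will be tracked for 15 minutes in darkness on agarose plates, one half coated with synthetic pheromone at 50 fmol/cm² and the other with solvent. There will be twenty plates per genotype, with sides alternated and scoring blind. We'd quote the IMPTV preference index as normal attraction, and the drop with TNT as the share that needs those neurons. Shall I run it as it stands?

We need two numbers from this experiment, so let's see whether the design delivers both. Darkness, alternating sides and blind scoring deal with light, positional bias and scoring bias. The low dose is the one at issue, and although larvae deposit their own pheromone, fresh plates and a short run should limit that.

Precision matters more when attraction is weak. If we assume a standard deviation of 0.2 between plates, twenty plates give a standard error of about 0.045 per genotype and 0.063 for a difference. That would resolve a drop of 0.2, although the share would have a wide interval. Twenty is a reasonable number, provided we treat plates as the replicates.

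That calculation leaves out any bias in the baseline. IMPTV is a good control for expressing the toxin protein, but these larvae still carry two transgenes and make GAL4 and a foreign protein in the very neurons under test. How large would a side effect need to be? Suppose IMPTV gives 0.2 and TNT gives 0.1. We would report weak attraction, half of it dependent on our neurons. If unmanipulated larvae give 0.3, we would have understated normal attraction by a third, and the total loss would be two thirds. A shift of only 0.1 changes our reply to the referee. Backcrossing matches the background but cannot exclude that shift, and neither planned group measures it.

The TNT side has a similar gap. Its insertion may express a little toxin without GAL4, and a modest effect on crawling or sensation elsewhere could be credited to our neurons. The inactive protein cannot reveal that. Neither problem is known to occur in our stocks, but each can be checked with twenty more plates, or five hours of tracking.

I am confident that we should extend the design before running it. We should add the nontransgenic background strain and UAS-TNT without the driver, interleaved with the planned groups. We then quote the background strain as normal attraction, and report the drop from IMPTV to TNT, with its confidence interval, as the neuronal share if both transgenic controls agree with that baseline.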